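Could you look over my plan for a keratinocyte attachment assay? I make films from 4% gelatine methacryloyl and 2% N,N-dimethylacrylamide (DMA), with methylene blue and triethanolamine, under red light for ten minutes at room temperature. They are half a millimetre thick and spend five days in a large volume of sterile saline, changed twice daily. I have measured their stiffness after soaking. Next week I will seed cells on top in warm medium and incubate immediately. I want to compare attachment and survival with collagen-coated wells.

Seed equal numbers of viable cells per unit area on both surfaces, in warm medium, and put them straight into the incubator as planned.

Temperature needs special handling when cells are inside a DMA-containing ink during curing. Much of the monomer can remain after the gel sets, and it is considerably more toxic warm, so those constructs are cured and washed near 4 °C. Your films are thin and go through five days of saline changes before meeting any cells. The free monomer is washed out by then, so chilling offers no benefit. Cold seeding would delay attachment, and cold curing might alter the stiffness you have already measured.

Equilibrate the films in culture medium at 37 °C, then seed them and the collagen wells from one suspension. After a fixed interval, such as four hours, rinse all wells equally gently and count attached cells in preselected fields. Assess survival and spreading in separate wells the following day, and repeat with independently made batches of films.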